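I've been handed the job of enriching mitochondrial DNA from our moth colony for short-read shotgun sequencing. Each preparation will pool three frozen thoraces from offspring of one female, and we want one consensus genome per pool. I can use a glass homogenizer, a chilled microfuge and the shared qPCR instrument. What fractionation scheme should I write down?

Most people would worry that pooling mixes mitochondrial haplotypes, but these insects share a mother, so a consensus is reasonable.

What bothers me more is that a microfuge sorts on just one property. Things that coincide in that property arrive together, and the mixture passes for a pure sample of what was sought. Water analysts meet this with a minor microcystin, whose isomers match its mass and retention time and get added to its total.

For me, the match would be between mitochondria and nuclear material. Textbooks have nuclei gone by 1,000 × g, but in moth thorax plenty of nuclear DNA remains, probably because some nuclei are small or broken. The next pellet, at 6,000 × g, is no better than unfractionated tissue and may be worse. I'd be sequencing that while pouring away the useful fraction.

So I'll homogenize in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. I'll keep the supernatant at 1,000 × g, keep it again at about 6,000 × g, and extract the 13,000 × g pellet, giving each spin 10 minutes at 4 °C. Before committing the pools, I'll test middle forces from 2,000 to 8,000 × g by qPCR, and take the best final mitochondrial-to-nuclear ratio that still yields a library.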